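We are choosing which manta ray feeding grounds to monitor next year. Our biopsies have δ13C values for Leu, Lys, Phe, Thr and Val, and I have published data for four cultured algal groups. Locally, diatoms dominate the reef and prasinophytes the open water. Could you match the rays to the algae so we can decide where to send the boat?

A quick match could send your boat to the wrong water. You lack isoleucine, without which diatoms and prasinophytes tend to overlap, although every ray still receives a label. Missing lysine would matter much less.

This is known from one library, so check yours. Fit linear discriminant models to the cultures with and without isoleucine, each time subtracting every sample's panel mean and dropping one centred column. Compare cross-validated errors for that pair. If they merge, obtain isoleucine for the biopsies. Otherwise, pool the two sources and keep those labels out of your siting decision.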